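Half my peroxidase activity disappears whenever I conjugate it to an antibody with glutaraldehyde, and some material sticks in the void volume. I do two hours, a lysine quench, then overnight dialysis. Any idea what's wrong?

Most likely you're over-cross-linking, assuming everything goes into one pot. IgG has far more available lysines than horseradish peroxidase, so it polymerizes and traps enzyme, giving you the void material.

Switch to two steps. Activate 10 mg of peroxidase in 0.2 mL of 1.25% glutaraldehyde in 0.1 M phosphate at pH 6.8 overnight at room temperature. Desalt into saline, add 5 mg of antibody, and couple in 0.1 M carbonate at pH 9.5 for 24 hours at 4 °C. Quench with lysine for two hours, then run the column promptly.

Also check your antibody stock and dialysis buffer for azide, which inhibits peroxidase, and dialyze it out beforehand. Less likely, the chemistry itself is damaging the enzyme, which calls for less glutaraldehyde or a shorter exposure.

To locate the loss, assay total activity after mixing, quenching and dialysis, alongside an enzyme control without glutaraldehyde. Loss during coupling implicates cross-linking, while loss in the control implicates a buffer or handling. If aggregates keep forming during a quench near neutral pH, compare 50 mM lysine with your usual dose before adding more, since the salt that comes with lysine hydrochloride may slow quenching. Check your column's range too, because even good conjugate, at roughly 200 kDa or more, runs in the void of G-100. Superdex 200 or Sephacryl S-300 will separate it better from aggregates.

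If yields stay poor, use periodate coupling, which goes through the enzyme's sugars and is usually much more efficient.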